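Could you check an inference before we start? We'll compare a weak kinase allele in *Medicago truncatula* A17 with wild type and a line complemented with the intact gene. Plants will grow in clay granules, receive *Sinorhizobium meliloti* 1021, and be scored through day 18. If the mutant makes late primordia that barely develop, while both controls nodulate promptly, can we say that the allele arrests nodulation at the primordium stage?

A stray plant mutation is the obvious objection, and successful complementation would answer it.

What your controls leave untested is the laboratory stock common to all three groups. Long-established materials carry their own defects, which can enlarge an effect credited wholly to the experiment. In virology, changes accumulated during passage can exaggerate a mutant's phenotype, although the targeted gene checks out perfectly.

You have controlled the plant's background, but a nodule involves two genomes. Strain 1021 is less effective on A17 than *S. medicae* WSM419. Plants with an intact gene may keep pace with either, while a weak mutant falls days behind with 1021. You could therefore announce an early arrest and miss a role in mature nodules. The mechanism is unknown and the evidence covers only one allele, so yours needs testing.

Your result would establish delayed primordium development with 1021, leaving the general stage open, because that stage can depend on the rhizobial partner. Add a parallel WSM419 inoculation of all three lines at the same density. Record primordia, white nodules and pink nodules separately around days 4, 10 and 18, and test whether the mutant's shortfall differs between strains. If the arrest persists with both, attribute it to the allele under your conditions. If it lifts, call it strain-dependent, and section pink WSM419 nodules at four weeks for later abnormalities.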